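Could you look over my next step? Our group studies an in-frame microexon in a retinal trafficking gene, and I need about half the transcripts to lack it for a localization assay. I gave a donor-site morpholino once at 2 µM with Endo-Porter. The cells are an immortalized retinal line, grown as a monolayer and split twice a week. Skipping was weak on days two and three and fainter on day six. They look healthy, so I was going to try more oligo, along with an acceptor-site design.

Yes, go ahead with the titration. There is a setting where I would advise waiting: in mature retinal organoids, a low dose can produce skipping that builds over a month, and escalating early invites needless toxicity. The suspected reasons, still untested, include slow entry into tissue and oligo lingering in cells that no longer divide. Your monolayer needs splitting twice a week. Every division dilutes the oligo, and your fading band fits that, so waiting longer should only lose signal.

1. Seed replicate wells at equal density, leaving room for three days of growth.

2. Test both designs at 2, 5 and 10 µM with a constant amount of Endo-Porter. Include a control oligo at each concentration, plus untreated and reagent-only wells.

3. Check delivery using a fluorescent morpholino in live cells. Diffuse cytosolic signal indicates release, whereas puncta alone suggest that it remains in endosomes.

4. Extract RNA at 48 and 72 hours, and assay the medium for lactate dehydrogenase at both times.

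5. Amplify across the exon and work out percent skipping as 100 × skipped / (skipped + full-length).

6. Take the lowest concentration that meets your target without extra cell damage. If none does, improve delivery or redesign the oligo.

7. Validate that condition by qPCR for the exon-containing form and for total transcript. Blot for the protein too, because skipping can lower its abundance even when the frame is preserved. Include a knockdown of all isoforms to distinguish exon loss from protein loss.

8. Run the localization assay within the first several days, once existing protein has had time to turn over. Measure skipping in a sister well that day, and redose if the protein is so stable that the effect would fade first.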